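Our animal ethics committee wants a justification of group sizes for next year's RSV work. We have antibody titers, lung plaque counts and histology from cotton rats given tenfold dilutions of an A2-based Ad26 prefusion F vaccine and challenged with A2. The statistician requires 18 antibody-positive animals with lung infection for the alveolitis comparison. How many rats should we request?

Let s be the fraction seroconverting and b the fraction of those with lung virus. You need N = 18/(s × b). Against A2, almost any response protects, so b stays near zero and N becomes enormous. Tenfold more inoculum barely changes b and tends to add background alveolitis. Strong responses also block subgroup B, but marginal ones often do not. Therefore combine 2×10⁵ to 6×10⁵ vaccine particles with 10⁵ pfu of B Wash 18537. Estimate s × b in a pilot, since yields may vary. If it is 0.4, request 45, plus spares and controls.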